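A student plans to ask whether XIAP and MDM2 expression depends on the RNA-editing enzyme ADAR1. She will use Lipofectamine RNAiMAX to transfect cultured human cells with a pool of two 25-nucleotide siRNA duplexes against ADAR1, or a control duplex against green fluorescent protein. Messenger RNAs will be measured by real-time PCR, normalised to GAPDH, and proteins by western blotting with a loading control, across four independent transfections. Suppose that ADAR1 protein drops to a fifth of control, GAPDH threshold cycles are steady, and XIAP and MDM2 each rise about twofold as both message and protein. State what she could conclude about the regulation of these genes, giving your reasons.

The sizes of the changes are consistent with one another. ADAR1 falls fivefold, and a twofold rise in message is about one PCR cycle, measurable against steady GAPDH. Assuming a usual harvest at two to three days, both targets have time to adjust, since MDM2 protein turns over in roughly half an hour and XIAP over hours. Matching rises in message and protein require no extra translational effect.

Loss of ADAR1 could let endogenous double-stranded RNA provoke an interferon response. To explain the result, this would have to double both messages and both proteins. However, neither gene is a classic interferon target, a fifth of the enzyme remains, and strong PKR activation would suppress translation, tending to deplete short-lived MDM2. A modest contribution is possible, but it would still be a consequence of losing ADAR1, affecting the route of dependence without removing it.

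The duplexes could also act independently of ADAR1. At 25 nucleotides they are shorter than the roughly 30 base pairs needed for efficient PKR activation, and at an equal dose the control should impose similar lipid stress and competition for Argonaute. Sequence-specific effects are not matched, but doubling both chosen genes by accident is the less likely explanation. Testing the duplexes separately would confirm this.

She can conclude that ADAR1 normally restrains XIAP and MDM2 expression in these cells, with depletion roughly doubling both message and protein. The experiment does not establish whether the regulation is direct, requires editing, or acts through transcription or RNA stability.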